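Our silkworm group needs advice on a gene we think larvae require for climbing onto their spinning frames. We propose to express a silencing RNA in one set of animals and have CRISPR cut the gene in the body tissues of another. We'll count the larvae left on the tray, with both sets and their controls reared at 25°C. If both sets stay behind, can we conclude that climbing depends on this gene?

First breed two independent nulls, lines inheriting a disabled gene, and confirm them by sequencing. In fruit flies, strong silencing and body-tissue CRISPR against pkm both strand adults in their food, whereas pkm nulls are unaffected in this respect. How often silkworms give such misleading agreement is unsettled, but it would make your conclusion wrong.

Count nulls beside your treated larvae at 25°C. If they climb, introduce each reagent into nulls and compare with reagent-free siblings. Any failure it still causes is an artifact. Conclude that climbing requires the gene only if the nulls alone stay behind.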